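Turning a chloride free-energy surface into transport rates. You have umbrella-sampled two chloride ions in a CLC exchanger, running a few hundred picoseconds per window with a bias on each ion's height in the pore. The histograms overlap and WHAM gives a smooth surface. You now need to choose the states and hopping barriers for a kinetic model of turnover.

The surface may be missing a state. Side chains that never touch chloride can reorient backbone groups that do, as F357 does in CLC-ec1. Short windows leave their rotamers unequilibrated, which can erase a minimum despite good overlap. Before extracting rates, plot every site-lining residue's torsions by window. Where one flips rarely or follows occupancy, compute a separate surface per rotamer, restraining that torsion identically in all windows. Then compute its torsional free-energy profile with zero, one and two ions held in place. Define kinetic states by both occupancy and rotamer, using those profiles to relate the surfaces' energy zeros.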